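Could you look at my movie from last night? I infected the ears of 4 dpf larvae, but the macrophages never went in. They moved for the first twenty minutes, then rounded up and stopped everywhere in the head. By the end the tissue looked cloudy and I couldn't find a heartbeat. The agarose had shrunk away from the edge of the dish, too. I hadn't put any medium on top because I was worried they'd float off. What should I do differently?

I can't see the movie here, but from your description the larvae died on the stage, most likely because the mount dried out. Shrunken agarose points to evaporation, which squeezes the fish and concentrates the salts and tricaine. Macrophages rounding up throughout the head fits a dying larva, so this run tells you nothing about recruitment.

Covering the agarose with medium is the main fix, and properly embedded larvae will stay put.

1. Mount in 1% low melting point agarose in E3, cooled to about 35°C before the fish go in. Use a clean, dry glass bottom dish and carry over as little liquid as possible, since diluted agarose grips poorly.
2. Position the injected ear towards the objective, and spread the agarose to the rim of the glass well to anchor it. Let it set for five to ten minutes.
3. Gently add 2 to 3 mL of E3 down the side of a 35 mm dish, with about 160 mg/L tricaine buffered to pH 7.
4. Keep the lid on if your optics allow, and put wet tissue in the chamber. Aim for 28°C, measured in a dish of water on the stage, because shared incubators are often left at 37°C.
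5. Start with low laser power and a stack every two to three minutes. Check blood flow at the start, after thirty minutes and again before you leave.

Before using more infected fish, run a few uninjected larvae overnight, imaging only half of them. If only the imaged ones deteriorate, reduce the light exposure. If they all do despite being covered, check the temperature and the tricaine concentration and pH. In the real experiment, keep some injected siblings swimming in the incubator, as deaths there would point to the injection or bacterial dose.

Healthy larvae should show macrophages arriving within the first few hours. At 4 dpf they may gather around the ear with few going in, so image and count the surrounding tissue too, or inject at 3 dpf if you want to count only cells inside. If overnight survival stays unreliable, a four to six hour movie should still capture their arrival.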